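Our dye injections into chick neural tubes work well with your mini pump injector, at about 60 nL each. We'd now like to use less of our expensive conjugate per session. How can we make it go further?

Load less into the needle, since leftovers usually cost more than the injections. Twenty embryos need only 1.2 µL, so backfill about 2 µL with a microloader, or front-fill from a drop on Parafilm to avoid loader losses.

Have the eggs ready before loading, and rest the tip in saline between embryos, with just enough balance pressure, if available, to stop it drawing liquid in. Practise with Fast Green alone, but check the final volume with conjugate. Keep the stock in single-session aliquots, stored as the supplier advises, and spin them before use to avoid losing a load to a clog.

If your signal is strong, try a twofold dilution on a few embryos alongside your usual mix, comparing them at your normal endpoint. That keeps the 60 nL settings that already work. For smaller shots instead, try full pump pressure and about 10 ms, since a weak drive tends to eject small drops erratically. Check the volume in oil, then that the tube fills without damage.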